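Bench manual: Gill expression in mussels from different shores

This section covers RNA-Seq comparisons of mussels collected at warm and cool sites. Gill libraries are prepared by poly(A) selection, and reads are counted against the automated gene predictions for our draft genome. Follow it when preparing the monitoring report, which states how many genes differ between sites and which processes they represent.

1. Check whether any predicted genes are ribosomal DNA. Intersect their coordinates with barrnap output, and search transcripts against nuclear and mitochondrial rRNAs, beginning at 90% identity over 100 bases. Soybean's Wm82.a2 annotation contains dozens of such models. Whether ours does must be checked, and if none turn up, proceed normally.

2. Work out the proportion of reads matching rRNA in each library, and graph it by site and preparation batch. When one site has less, every rDNA model can look repressed there, with P values and fold changes good enough to survive ordinary filtering.

3. Exclude the matching models, then normalize and test with one entry per locus. Otherwise, one difference may be reported as many responses to temperature. Genes for ribosomal proteins stay, separately labeled, since they are transcribed into mRNA.

4. State how many genes go each way before and after exclusion. Do this ahead of any process percentages, because the distortion concentrates in one direction.

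5. Review surviving genes that follow the rRNA proportion within a site, as they may be missed rDNA or preparation effects.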